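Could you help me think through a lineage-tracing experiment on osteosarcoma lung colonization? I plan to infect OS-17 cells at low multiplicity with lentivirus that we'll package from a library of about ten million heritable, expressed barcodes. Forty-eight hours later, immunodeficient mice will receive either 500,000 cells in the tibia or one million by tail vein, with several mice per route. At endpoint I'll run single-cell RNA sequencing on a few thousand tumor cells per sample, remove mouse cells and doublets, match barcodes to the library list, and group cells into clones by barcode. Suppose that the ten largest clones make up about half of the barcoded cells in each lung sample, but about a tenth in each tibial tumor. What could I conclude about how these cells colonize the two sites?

The first thing I would ask is whether one barcode really means one founder. Amplification and packaging make libraries uneven, so unrelated cells can share a tag. To explain your lung result, however, ten barcodes would each need to mark roughly 5% of the labeled input, against an average library frequency of one in ten million. Forty-eight hours allows only a couple of divisions, far too few to create that skew. Provided both routes use the same infected pool, such common tags would also dominate the tibial tumors, where the top ten average only 1% each. Skew could contribute to that tibial figure, but it is a poor explanation for the fivefold contrast. Sequencing a saved input aliquot and looking for the same leading barcodes across mice would confirm this.

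The other issue is that the routes differ as well as the tissues. Tibial injection deposits cells together, whereas tail-vein cells must survive circulation, lodge and grow largely alone. Most die, so the larger dose can easily yield fewer founders. That loss is part of the colonization you are measuring, but it means chance survival or an early start could produce large clones without any inherited advantage. Dissociate whole lungs and whole tibial tumors, because a piece containing a few nodules would exaggerate dominance.

You could conclude that, in these models, lung tumor burden is dominated by a small number of lineages, while tibial growth is much more polyclonal. This fits a tighter bottleneck, more unequal outgrowth, or both in the lung, and a few thousand cells are ample to see it if barcode recovery is reasonable. It would not show that the winning clones were predisposed to colonize lung. For that, expand the barcoded pool so that each mouse receives relatives from the same clones, and test whether those clones repeatedly win beyond their input frequency.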